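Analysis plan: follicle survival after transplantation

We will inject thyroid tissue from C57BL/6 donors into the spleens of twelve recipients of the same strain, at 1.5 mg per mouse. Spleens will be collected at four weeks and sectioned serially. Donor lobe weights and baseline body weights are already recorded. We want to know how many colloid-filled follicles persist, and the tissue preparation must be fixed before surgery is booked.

We will trim the tissue to 0.7 mm and inject it through a 20G needle, since soft pieces deform through its roughly 0.6 mm bore. Finer mincing would aid oxygen diffusion, but the spleen restores perfusion in about two days, and pieces near 0.2 mm tend to disappear, probably from cutting damage. Low counts could then reflect our preparation alone. If pilot mice bleed, we will use 0.5 mm pieces and a 23G needle. Results are mixed across laboratories, so we will first confirm intact follicles in pilot spleens at four weeks.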